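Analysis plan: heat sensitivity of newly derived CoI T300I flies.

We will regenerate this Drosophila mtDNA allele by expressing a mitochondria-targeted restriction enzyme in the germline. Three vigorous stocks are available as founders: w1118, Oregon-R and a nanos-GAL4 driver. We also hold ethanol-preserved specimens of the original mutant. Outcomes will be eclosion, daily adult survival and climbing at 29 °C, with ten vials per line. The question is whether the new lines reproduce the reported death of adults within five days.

Founder eligibility will be settled before any prediction is registered. T300I is temperature-lethal when mitochondrial CoIII encodes leucine at residue 109, whereas the proline in most stocks, including tested w1118, leaves it essentially normal. Leucine is harmless alone, so neither founder vigor nor CoI sequencing can identify a suitable line.

We will compare each founder's entire mtDNA coding region with the preserved mutant's and use the closest match with homoplasmic leucine. If none qualifies, we will obtain the original maternal lineage. Donor mtDNA will pass through females throughout, with transgenes entering through males.

Lines will enter the primary analysis only after both sites and homoplasmy are confirmed and they have been backcrossed to a common nuclear background. The comparator will be the donor, backcrossed identically, with the vial as the unit of replication.

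We predict early death only for T300I with leucine, and will pilot this first. Survival beyond five days will trigger a CoIII recheck. Any proline line will be reported separately as a suppressed comparison, with control-like results expected.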